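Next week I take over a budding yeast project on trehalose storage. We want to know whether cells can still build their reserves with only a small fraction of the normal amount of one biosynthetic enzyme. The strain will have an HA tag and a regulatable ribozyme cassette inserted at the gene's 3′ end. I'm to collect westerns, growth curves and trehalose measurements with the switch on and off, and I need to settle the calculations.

Ordinarily I'd divide the repressed HA signal by the unrepressed one, but that assumes the insertion leaves expression unchanged. In Plasmodium falciparum, HA-glmS at pfut more than doubles the protein, so removing most of it still leaves a near-parental amount. The mechanism is unresolved, and I have a different cassette in a different organism. For me, a shift is something to test for.

I'll put the untagged parent and the engineered strain through both conditions, sampling at the same growth phase. All four get growth curves and trehalose assays, which will also show whether the switching treatment affects ordinary yeast.

The key purchase is an antibody to the enzyme itself, because HA gives me no parental reading. From loading-corrected bands, I'll calculate unrepressed strain over untreated parent, then multiply by repressed over unrepressed. That product is the fraction of normal enzyme.

If the strains start out alike and treatment doesn't disturb the parent, I'll return to simple HA ratios. Otherwise, I'll express everything against the parent, and strengthen repression if the enzyme remains near normal.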